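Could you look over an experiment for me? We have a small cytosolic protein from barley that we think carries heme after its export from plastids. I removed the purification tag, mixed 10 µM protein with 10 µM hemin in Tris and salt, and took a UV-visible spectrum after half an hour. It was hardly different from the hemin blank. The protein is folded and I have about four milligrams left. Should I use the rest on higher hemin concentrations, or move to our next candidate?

Spend it on testing incubation time and reductant, because a quick titration could miss binding for the same reason as your first scan. Hemin is ferric, whereas the cytosol is reducing. Proteins of the TANGO2 family can need upwards of four hours to give a Soret band, and reductant can make that band earlier and stronger. Whether your protein behaves similarly is unknown, but you can find out in a day.

1. Make your mixture twice, adding 5 mM fresh dithiothreitol (DTT) to one tube.
2. Give each condition its own hemin-only and protein-only tubes, started simultaneously, since DTT in air can change heme by itself.
3. Keep everything dark at 20 °C. Record 300–600 nm at the start, at half an hour, and every hour through six hours.
4. Subtract both buffer-corrected controls and watch for growth around 412 nm.
5. If a band develops, titrate 0–30 µM hemin in separate tubes under the better condition, waiting as long as the band took to level off.

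Confirm any signal against a nonbinding protein and by an independent assay. If neither tube responds, try anaerobic dithionite before changing candidates.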